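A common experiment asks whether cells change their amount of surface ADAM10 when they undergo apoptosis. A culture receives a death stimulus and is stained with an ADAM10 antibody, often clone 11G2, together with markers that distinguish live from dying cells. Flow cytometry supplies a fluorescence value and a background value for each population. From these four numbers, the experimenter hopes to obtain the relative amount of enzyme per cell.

Measure surface ADAM10 independently of the 11G2 epitope before interpreting the fluorescence. The reason follows from how the signal arises.

Write the signal as S = B + kNa, where B is background, k is fluorescence per bound antibody, N is the number of surface molecules and a is the fraction that the antibody can bind. With identical staining and settings, k cancels:

R = (S_apoptotic − B_apoptotic) / (S_live − B_live) = (N_apoptotic / N_live) × (a_apoptotic / a_live).

Thus R measures abundance only if accessibility stays constant. That assumption is unsafe for 11G2, which barely stains apoptotic T cells even as ADAM10-dependent shedding grows. Exposed phosphatidylserine probably draws its target, the disintegrin domain, toward the membrane. Isotypes estimate B and beads calibrate k, but neither supplies a. Two unknown ratios require a second measurement.

1. Obtain the abundance ratio directly. Sort intact annexin V-positive and annexin V-negative cells, verifying caspase status in aliquots. Treat equal numbers with membrane-impermeant biotin on ice, quench, lyse and capture with streptavidin. Immunoblot mature ADAM10 under denaturing conditions, with no-biotin and cytosolic-protein controls.
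2. Validate another extracellular antibody or tag against this result and knockout cells, because its accessibility could change too.
3. Stain cold, unfixed cells with that reagent and 11G2 in parallel, including fixable viability dye and annexin V in calcium-containing buffer. Leave annexin out of one tube to detect interference. Then fix, permeabilize and stain active caspase-3.
4. Calculate both values of R from dye-excluding cells.
5. Divide the 11G2 ratio by the independent ratio, so that abundance cancels. A quotient far below one supports masking. A quotient near one, with both ratios reduced, supports real loss.

The lipid mechanism rests on inhibitor evidence and simplified simulations, and N has not been shown to stay constant. Without the second measurement, report only 11G2 epitope accessibility.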